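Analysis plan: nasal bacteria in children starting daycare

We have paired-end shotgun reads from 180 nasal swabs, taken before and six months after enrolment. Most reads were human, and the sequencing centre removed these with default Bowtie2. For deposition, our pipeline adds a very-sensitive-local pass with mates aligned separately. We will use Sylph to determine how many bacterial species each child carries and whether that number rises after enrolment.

The added pass could remove about two-thirds of detected species, even from cleaned reads. Rare species disappear first, so neither stable Bray-Curtis values nor good recovery of simulated viral reads will count as validation.

Because that estimate rests on limited evidence, we will measure the loss in our swabs. We will filter against T2T-CHM13 under both settings, retain intact pairs, profile identically, and calculate 1 − (sensitive richness / default richness) per swab. We will report both counts, treating neither as the truth, and test the enrolment effect under each.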